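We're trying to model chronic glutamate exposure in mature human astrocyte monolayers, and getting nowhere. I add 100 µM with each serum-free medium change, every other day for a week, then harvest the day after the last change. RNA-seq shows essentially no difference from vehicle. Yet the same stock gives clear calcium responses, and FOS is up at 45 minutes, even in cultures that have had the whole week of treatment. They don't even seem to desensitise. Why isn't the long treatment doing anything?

Most likely the glutamate isn't staying around. Astrocytes take it up and metabolise it quickly, and a dense monolayer can clear much of 100 µM within hours. Your cells probably get brief pulses with long recoveries, explaining both the preserved responses and the quiet transcriptome a day later.

Assay medium glutamate at 0, 1, 4, 8 and 24 hours, alongside cell-free wells. Check vehicle medium too, since some formulations already contain glutamate.

If it disappears, use larger volumes with top-ups matched to clearance, or perfusion. The uptake blocker TFB-TBOA is a fallback, but alters metabolism and needs its own control. Harvest 2, 6 and 24 hours after the final dose, with matched vehicles. If glutamate persists and only early samples differ, the response really is transient.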